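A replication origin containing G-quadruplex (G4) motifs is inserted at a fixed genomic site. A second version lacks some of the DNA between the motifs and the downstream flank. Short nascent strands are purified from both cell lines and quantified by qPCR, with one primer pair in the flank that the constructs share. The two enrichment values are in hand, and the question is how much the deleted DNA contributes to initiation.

Nascent strands pile up around initiation sites, forming a peak despite their length. Signal is therefore S × f(d), where S is origin strength and f(d) is the peak's shape at distance d downstream of the last required G4.

Deleting x bases makes the measured ratio (S₂/S₁) × f(d − x)/f(d). That second factor can approach two within 200 bp, though evidence is limited.

To cancel it, move the deletion's amplicon x bases further downstream, calibrating each pair on genomic DNA. Cancellation requires an unchanged f, so check several matched distances.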